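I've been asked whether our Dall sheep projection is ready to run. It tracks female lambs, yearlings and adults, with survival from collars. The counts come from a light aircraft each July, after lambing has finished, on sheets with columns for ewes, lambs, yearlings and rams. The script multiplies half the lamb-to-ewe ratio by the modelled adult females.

Late births would be the usual worry, but lambing is over before anyone flies.

I notice, though, that we divide by a group defined by appearance and multiply by one defined by age. If the first takes in individuals that the second excludes, some production gets assigned to them and then vanishes from the calculation.

From the air, a short-horned yearling of either sex looks much like a ewe. Some probably land in the ewe column, and a different share each summer, so having a yearling column guarantees nothing. Our script would make too few lambs and could show a stable herd shrinking. That's only a suspicion for these records. I'll see whether yearlings repeatedly fall short of the previous July's lambs times survival, in years with comparable coverage.

Either way, I'll change the script before running it. R becomes lambs divided by ewes plus every yearling, so the choice of column no longer matters. Female lambs become 0.5 × R × (A + 2Y), using that same July's modelled adult females, A, and yearling females, Y. I'll annotate the doubling as bookkeeping for yearling males, so nobody reads it as breeding. Finally, I'll feed in an imaginary herd of 70 ewes, 15 yearlings of each sex and 28 lambs, which must return 14 female lambs.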